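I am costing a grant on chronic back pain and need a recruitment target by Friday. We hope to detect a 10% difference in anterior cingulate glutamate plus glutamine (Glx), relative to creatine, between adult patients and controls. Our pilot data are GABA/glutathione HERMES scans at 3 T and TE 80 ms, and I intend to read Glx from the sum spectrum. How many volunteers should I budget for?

Add short-TE PRESS in the same voxel and make it your primary Glx measure, because the choice of spectrum drives your budget.

For 80% power at two-sided α = 0.05, you need about 16 × (CV/d)² people per group. CV is the between-subject SD as a percentage of the mean, and your d is 10. Assuming 8% for PRESS gives about 11 per group. Assuming 15% for the GABA difference spectrum gives 36, while 25% for the sum gives 100. Allow extra for unusable scans.

The sum seems efficient because it keeps all transients and subtracts nothing, yet its adult Glx is usually the most variable and can shift with linewidth. Neither HERMES estimate dependably ranks people as PRESS does, and rescaling will not repair that.

If PRESS is impossible, call Glx exploratory, prespecify the difference spectrum and keep the sum as a sensitivity analysis. Adjust for linewidth either way.

Experience elsewhere is mixed, so calculate both CVs and their estimates' linewidth correlations in your pilot before committing to a number.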